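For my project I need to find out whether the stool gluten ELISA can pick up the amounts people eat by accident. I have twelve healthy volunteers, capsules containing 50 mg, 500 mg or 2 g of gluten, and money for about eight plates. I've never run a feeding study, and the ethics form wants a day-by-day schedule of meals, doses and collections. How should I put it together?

I'd give everyone all three doses in ascending order, over about six weeks on a gluten-free diet. Eight plates hold about 320 samples in duplicate, so 22 per volunteer leaves room for repeats.

1. On days 1 to 14, start the gluten-free diet, which continues throughout. Collect baseline stools on days 13 and 14, and confirm they're negative before dosing.
2. On day 15, give 50 mg with a standard, supervised breakfast. Collect one stool daily on days 16 to 19, plus a washout sample on day 21.
3. On day 22, give 500 mg, collecting on days 23 to 26 and 35.
4. On day 36, give 2 g, collecting daily on days 37 to 43.

Keep the long gaps even if stools turn negative. After a normal diet or a large dose, peptides can reappear a week or more later and be credited to the next capsule. Two weeks is a cautious choice rather than a validated one.

That makes 19 samples each. Ask for permission to delay a dose if the preceding sample is positive. Supply all meals if you can, or otherwise certified staples and a food diary. Screen with tTG-IgA and total IgA before withdrawing gluten, and exclude anyone with constipation.

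Have volunteers record the time, sample three parts of each stool and freeze it promptly. Your primary outcome is the proportion with any positive sample after each dose, and expect some misses at 50 mg. Run two volunteers first to check the timing, and confirm that the capsule weights mean gluten protein rather than powder.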